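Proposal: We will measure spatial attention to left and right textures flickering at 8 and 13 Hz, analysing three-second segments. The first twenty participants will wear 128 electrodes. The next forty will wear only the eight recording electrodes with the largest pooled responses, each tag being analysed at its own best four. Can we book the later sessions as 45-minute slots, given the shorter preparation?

Review: Leakage between tags need not concern us, since three seconds holds whole cycles of both.

The timetable, however, rests on keeping sensors for their strong readings and discarding the rest. An intervention that alters a signal's reach may act mostly where readings are weak, and sites never recorded cannot be recovered.

Each tag's best four will probably sit opposite its texture, while attention can exert its effect over the hemisphere on the texture's own side. The reason is unsettled, and contralateral effects occur too. Forty quick sessions could consequently understate or miss the effect you want.

Hold the bookings until you have compared attended with unattended responses over the full scalp in the first twenty participants. Use a cluster-based permutation test with at least 1,000 sign flips of individual difference maps, corrected across tags. If clear clusters emerge, cover them generously, as their boundaries are inexact, and time the slots for that montage. Otherwise, book full-cap sessions.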